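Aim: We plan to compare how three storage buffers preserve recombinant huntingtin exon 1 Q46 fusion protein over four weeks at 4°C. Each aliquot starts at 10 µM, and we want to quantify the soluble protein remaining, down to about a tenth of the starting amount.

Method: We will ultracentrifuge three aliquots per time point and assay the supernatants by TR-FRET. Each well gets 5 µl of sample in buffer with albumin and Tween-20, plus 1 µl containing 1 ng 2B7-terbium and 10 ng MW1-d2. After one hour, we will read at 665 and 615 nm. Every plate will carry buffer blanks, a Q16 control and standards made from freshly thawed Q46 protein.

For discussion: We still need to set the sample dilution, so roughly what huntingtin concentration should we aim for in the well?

The antibodies generate our signal, but they are also a small, fixed supply of binding sites, and that sets the working range. Taking an IgG as 150 kDa, 1 ng of 2B7 in 6 µl is about 1.1 nM, or at most 2.2 nM of sites, while MW1 is about 11 nM. As huntingtin climbs past a few nanomolar, we should expect the donor to fill up and the response to flatten. Higher still, protein without a donor will soak up MW1, and the signal can fall. Even a hundredfold dilution would leave about 80 nM in the well, where losing soluble protein could actually raise the reading.

MW1 may run short sooner than its concentration suggests, because a Q46 tract can accommodate more than one binding arm. The number of acceptors per complex could therefore drop as protein rises, which is another reason to stay low. Our Q46 standards will share that behavior, whereas Q16 binds MW1 much more weakly and cannot tell us whether we are in range.

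The storage buffers could in principle alter antibody binding or terbium emission, but the dilution we need is in the thousands, which makes that negligible. Loss to plastic matters more at these concentrations, although the albumin and Tween should control it if we use the same assay buffer throughout the dilution. Large aggregates could hide the MW1 epitope, but the spin removes them. Small oligomers may remain and respond differently, so our result is strictly soluble protein in monomer equivalents.

That leaves sensitivity at the bottom. Starting near 0.4 nM puts our tenth at about 40 pM, which I would expect a terbium assay to resolve. I am confident about the upper limit because it follows from the antibody amounts, and less sure of the floor, which depends on affinity and our reader.

We should aim for roughly 0.4 nM in the well for undepleted samples. That means a 20,000-fold dilution, made as 1:100 followed by 1:200, with the same factor at every time point. Before the storage series begins, we should run fresh Q46 once from about 10 pM to 10 nM to confirm that 40 to 400 pM lies above the blank and on the rising part of the curve.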